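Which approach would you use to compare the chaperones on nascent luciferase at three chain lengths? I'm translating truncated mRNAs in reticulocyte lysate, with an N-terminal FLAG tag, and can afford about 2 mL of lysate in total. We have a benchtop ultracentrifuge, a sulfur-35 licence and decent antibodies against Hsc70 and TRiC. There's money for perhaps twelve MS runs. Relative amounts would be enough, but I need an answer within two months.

I'd FLAG-purify stalled ribosome complexes and use label-free MS, with three lengths plus an untagged control in triplicate. Confirm Hsc70 and TRiC by western.

Spend two weeks and 200 µL on sulfur-35 pilots, checking that each stop-free mRNA gives one main peptidyl-tRNA band on a neutral gel. Then run twelve unlabelled 125 µL reactions for about 20 minutes at 30 °C, leaving 300 µL spare.

Stop with cycloheximide and deplete ATP with apyrase or hexokinase and glucose, because ATP releases both chaperones. Pellet through 0.5 M sucrose containing 100 mM potassium acetate and 5 mM magnesium acetate, for about an hour at 250,000 g, to remove released chains and haemoglobin. Resuspend gently, bind to anti-FLAG, wash at the same salt and elute with FLAG peptide. This step matters because free TRiC also pellets.

Normalise to the median ribosomal protein signal, since each stalled ribosome carries one chain. Trailing ribosomes carry shorter chains, so use saturating mRNA to favour monosomes. Book the facility now for week four.

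Keep the washes mild, since high salt can strip the 40S and may expose ribosomal sites that Hsc70 binds. If 40S proteins are depleted and Hsc70 is equal at all three lengths, check by crosslinking before assigning it to the chain.

If pilot recovery is too low for MS, immunoprecipitate Hsc70 and TRiC from radiolabelled, pelleted complexes and compare the fraction of each chain recovered against an IgG control. That needs only about 25 µL per reaction, and is the better first choice if those two chaperones are all you care about.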